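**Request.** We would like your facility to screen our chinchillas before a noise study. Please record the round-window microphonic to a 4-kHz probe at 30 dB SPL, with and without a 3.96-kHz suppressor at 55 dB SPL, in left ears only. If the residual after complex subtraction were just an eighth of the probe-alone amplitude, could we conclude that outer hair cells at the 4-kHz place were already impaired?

**Reply.** Your residual lumps together many sources, and a lumped signal understates their activity unless they behave alike. Calcium imaging has a related difficulty: a zone that stays bright, probably from trapped dye, masks a real fall elsewhere in the cell.

In your recording, the sources actually counteract each other. The suppressor isolates cells at the probe's traveling-wave peak, whose currents are out of phase and largely cancel. An eighth, or about 18 dB down, is what healthy chinchillas give, so you would be calling normal ears impaired.

A suppressor about an octave above the probe reaches cells whose currents reinforce one another, giving a residual only about 8 dB down. However, it tests the suppressor's place. For your target, we suggest a 4-kHz suppressor and a probe near 2 kHz, at your proposed levels. We would inspect phase for neural contamination, and compare any weak residual with compound action potential thresholds before reporting damage.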